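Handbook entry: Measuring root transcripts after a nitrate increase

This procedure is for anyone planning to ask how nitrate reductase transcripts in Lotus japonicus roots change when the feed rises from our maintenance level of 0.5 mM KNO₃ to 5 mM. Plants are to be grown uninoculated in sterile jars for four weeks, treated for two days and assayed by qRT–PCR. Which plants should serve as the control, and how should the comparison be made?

Use plants kept on the maintenance feed. A nitrate-free baseline is needed when measuring the full leghemoglobin response of fixing nodules, because even two days at 0.5 mM can repress those transcripts in Lotus raised without nitrate. These plants have no nodules and depend on supplied nitrogen, and the question concerns a rise from the maintenance level.

1. Grow every jar on 0.5 mM KNO₃, renewed on a fixed schedule. Withholding it would starve plants that cannot fix nitrogen.
2. Assign jars at random to two days of 5 mM KNO₃ or fresh maintenance feed. Include maintenance feed plus 4.5 mM KCl to show any effect of the added salt.
3. Harvest all roots in one session, so that age and time of day are matched.
4. Normalize to the geometric mean of two stable reference genes to allow for differences in RNA input.
5. Divide by the maintenance group's mean, since that is the starting condition of interest, and report the result as low versus high nitrate.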